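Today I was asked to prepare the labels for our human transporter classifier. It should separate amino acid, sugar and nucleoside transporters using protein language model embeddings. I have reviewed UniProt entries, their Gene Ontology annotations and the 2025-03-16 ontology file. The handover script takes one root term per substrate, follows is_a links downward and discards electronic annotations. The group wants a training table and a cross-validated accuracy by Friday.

What does discarding electronic annotations buy me? It gives me more confidence that each protein belongs to its term. It cannot tell me whether that term belongs under my root. In this release, glutamate-gated ion channels (GO:0004970) descend from amino acid transmembrane transporter activity (GO:0015171). Glutamate only opens them, and inorganic ions go through, so perfectly good annotations would give me false labels.

Humans have 18 ionotropic glutamate receptor genes, which might make up a tenth to a fifth of that class. That is only an estimate, so I will count them in my table. Most of my time should go into reading terms.

1. I will export each root and its is_a descendants, alongside definitions and directly annotated proteins.
2. I will read every term that contributes a protein and ask whether the substrate itself crosses the membrane. Where it only binds or gates, I will follow the parents upward to locate the bad link.
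3. I will subtract each misplaced term and everything below it, starting with GO:0004970. I know of just this one bad branch, so the sugar and nucleoside classes may need no cuts.
4. I will match direct annotations to what remains, because a propagated table could bring the receptors straight back. Any protein with independent, valid support keeps its place.
5. I will count proteins by family, domain and other functions, investigate surprises, and check that the GRIA and GRIN receptors have gone while the SLC1 glutamate carriers remain.

As a backup, I will standardize each feature representation, retain principal components covering 95% of the variance, and run an Isolation Forest. I will look up proteins flagged in at least half of the representations. Real transporters can be flagged, though, and a cluster of receptors could pass unnoticed.

Any purely statistical removal will happen inside training folds only. Even if Friday's accuracy barely moves, the biological corrections stay.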